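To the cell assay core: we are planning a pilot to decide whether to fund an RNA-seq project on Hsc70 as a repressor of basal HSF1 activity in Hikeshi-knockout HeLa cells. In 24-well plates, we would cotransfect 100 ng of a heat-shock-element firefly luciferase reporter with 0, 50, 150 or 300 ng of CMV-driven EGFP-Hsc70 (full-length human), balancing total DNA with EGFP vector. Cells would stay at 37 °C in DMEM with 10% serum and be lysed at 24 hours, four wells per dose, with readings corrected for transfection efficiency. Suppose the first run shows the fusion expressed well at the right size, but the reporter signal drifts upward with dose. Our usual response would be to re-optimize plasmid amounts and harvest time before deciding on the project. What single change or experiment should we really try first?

Re-optimizing amounts and timing would make sense if expression were poor, but the fusion is abundant and intact across a design that already spans a sixfold dose range. Total DNA is balanced and transfection efficiency is corrected for, so unequal delivery is a weak explanation. Luciferase made before Hsc70 accumulated could blunt repression at 24 hours, but would not readily reverse its direction.

The upward drift could have other sources. Firefly luciferase is a chaperone client, so extra Hsc70 might increase its activity without changing transcription. An excess of tagged Hsc70 might also tie up cochaperones and mildly stress the cells. Both remain possible, but neither addresses whether the proposed repressor ever reached its target.

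That is where the genotype matters. Hikeshi is the nuclear import carrier for Hsp70 family proteins, including Hsc70, and HSF1 drives transcription in the nucleus. Hikeshi is best known for acting during heat shock, but if its loss raises basal HSF1 activity through Hsc70, a nuclear shortage at 37 °C is the natural explanation. The fusion, at roughly 100 kDa, is too large to diffuse efficiently through nuclear pores. The pilot therefore risks adding Hsc70 mainly to the cytoplasm while leaving the relevant shortage uncorrected. A band of the right size cannot exclude this, and changing dose or harvest time would not restore the import route.

The first change should be to add a classical nuclear localization signal, such as that of SV40, to EGFP-Hsc70, bypassing Hikeshi, and compare it with the present fusion under the same conditions. Nuclear accumulation should be confirmed by EGFP imaging, and parallel wells with a constitutive firefly reporter should test for effects on luciferase itself. Repression is not assured, but confidence is fairly high that this is the right test on which to base the RNA-seq decision.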